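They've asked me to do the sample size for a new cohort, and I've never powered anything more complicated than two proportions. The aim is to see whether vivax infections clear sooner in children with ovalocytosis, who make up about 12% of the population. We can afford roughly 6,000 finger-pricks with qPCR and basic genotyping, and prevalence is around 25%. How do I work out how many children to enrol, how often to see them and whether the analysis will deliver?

My starting design would be 400 children seen fortnightly for 15 visits, checked by simulation.

1. Enrich for ovalocytosis, since random enrolment gives only 48 carriers. Screening 1,000 gives about 120. Following those plus 210 village-matched and age-matched controls also fits 6,000 samples.
2. Count the clearances needed. For 80% power at two-sided 5%, this is 7.85/[p(1-p)(ln HR)²], where p is the carriers' share of infections. A hazard ratio of 1.5 needs about 450 at 12%, or 210 at 36%.
3. Simulate 1,000 cohorts with that hazard ratio, 25% prevalence, durations of one to three months, same-genotype relapses, missed detections and variation between children. Fit a two-state Markov model to each (msm in R). The fraction significant is your power.
4. Check that the fits recover your simulated durations and hazard ratio. With one marker, relapses resemble persistence, and modelling them can split long infections, understating duration. If recovery fails, compare carriage including relapses.
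5. Compare weekly, fortnightly and monthly visits. If none reaches 80%, recruit more carriers or accept a larger detectable effect.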